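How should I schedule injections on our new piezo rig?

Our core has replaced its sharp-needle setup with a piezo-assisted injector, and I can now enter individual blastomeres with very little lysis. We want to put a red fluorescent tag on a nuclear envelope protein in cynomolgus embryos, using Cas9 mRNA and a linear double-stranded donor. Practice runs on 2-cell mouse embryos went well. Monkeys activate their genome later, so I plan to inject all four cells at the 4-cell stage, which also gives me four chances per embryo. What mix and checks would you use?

The detail that matters is that you chose a monkey injection stage by analogy with mice. In cynomolgus, expect zygotes to do best, 2-cell embryos much worse and 4-cell embryos worst, even if you reach every blastomere. Mouse 2-cell embryos have a long G2 phase and open chromatin. Cleaving monkey embryos may have neither, although that explanation is untested. A gentler pipette gives you no reason to expect a different ranking.

Four chances can also be worth less than one. For n independent cells with success probability p each, the positive fraction is 1 − (1 − p)^n, and p can drop enough with stage to outweigh the increase in n.

Here is what I would do.

1. Start checking about six hours after sperm injection. Once you see two pronuclei, deliver 1–3 pl into the zygote. This is the most important change.
2. Use 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor with arms of about 800 bases.
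3. Add 100 ng/µl CasRx mRNA and three or four guides targeting POLQ transcripts, each at 50 ng/µl. This transiently weakens microhomology-mediated end joining, a rival to the repair you want. You might get about half again as many positives, depending on the locus.
4. Give part of every collection control guides instead, and compare within collections for three or more rounds.
5. Measure POLQ by quantitative RT-PCR, and sequence both junctions in positive embryos.
6. Report positive blastocysts per embryo injected, so that toxicity stays visible.

The stage ranking has thin support, and the gap at your locus is uncertain. If you still want to try blastomeres, run a zygote group concurrently and switch only if the blastomeres win. Also, little is known about the knockdown's genomic safety, and the monkey evidence does not extend past embryo culture.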